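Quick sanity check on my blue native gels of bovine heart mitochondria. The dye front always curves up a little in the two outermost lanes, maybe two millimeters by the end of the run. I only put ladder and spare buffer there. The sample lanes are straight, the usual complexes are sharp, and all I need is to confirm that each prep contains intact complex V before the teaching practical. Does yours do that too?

That slight curve is a common edge effect on blue native gels, and it won't affect your check. It usually comes from uneven heating or small differences in field or salt at the edges. With straight sample lanes and sharp complexes, I wouldn't change anything.

Look for the strong complex V monomer at roughly 600 to 700 kDa, between complex I and the complex III dimer. Those neighbors are better landmarks than a soluble ladder, which sizes membrane complexes only approximately.

If that band is there in each prep, without a prominent free F1 band around 370 kDa, you're ready for the practical. Keep the preps in single-use aliquots at -80 °C so that the students get material as good as what you tested.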